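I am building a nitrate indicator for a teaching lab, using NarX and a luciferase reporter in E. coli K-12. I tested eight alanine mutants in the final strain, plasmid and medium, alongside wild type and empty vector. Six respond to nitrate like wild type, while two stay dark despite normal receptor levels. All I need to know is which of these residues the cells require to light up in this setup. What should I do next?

Report that the two residues whose mutants stay dark are required for the response, and that the other six can each be replaced by alanine in this setup. Normal light output becomes misleading when it is taken as evidence of normal kinase activity, since a weakened enzyme can still drive a full response. That claim would call for an autophosphorylation assay on purified protein. Your question concerns whether the cells light up, which you measured directly with suitable controls, so you can write up the results as they stand.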